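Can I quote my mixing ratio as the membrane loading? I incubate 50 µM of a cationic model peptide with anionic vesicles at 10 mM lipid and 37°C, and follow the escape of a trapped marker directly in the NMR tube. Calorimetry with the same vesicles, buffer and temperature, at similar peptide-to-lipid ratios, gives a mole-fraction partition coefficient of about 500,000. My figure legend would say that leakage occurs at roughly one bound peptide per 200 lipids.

A hasty answer would mark your loading down severalfold because it comes from a leakage experiment, and that would spoil a correct number.

The concern is real when lipid is dilute and binding is inferred from the doses that give equal leakage. Those fits yield apparent partition coefficients, which can exceed fluorescence-derived ones, although the evidence is narrow. With much of the peptide free, an error in the coefficient becomes a large error in the amount bound. One then measures free peptide by splitting tryptophan spectra into free and bound bands.

Your lipid, however, is at 10 mM. Here is the ordinary calculation.

1. Find the lipid concentration at which half the peptide would bind. This is W/K, where W is the water concentration, 55.3 M at 37°C, and K is your independently measured coefficient. It comes to about 0.11 mM.

2. Compare that with the lipid concentration, L, during the incubation. Yours is about 90 times higher.

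3. Calculate the bound fraction as L/(L + W/K). Here that is 10/10.11, or about 99%.

4. Multiply the mixing ratio by that fraction. Your ratio is 50 µM divided by 10,000 µM, or 0.005, so the loading is about 0.00495. That is one peptide per 202 lipids.

5. See whether uncertainty in K matters, since it can change with concentration. Even if it were four times smaller, W/K would be 0.44 mM and about 96% would be bound. The loading would be one per 209 lipids, which leaves your statement intact.

Keep the legend as written, and add that binding was calculated to be nearly complete at this lipid concentration. You need no further binding experiment for this figure.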